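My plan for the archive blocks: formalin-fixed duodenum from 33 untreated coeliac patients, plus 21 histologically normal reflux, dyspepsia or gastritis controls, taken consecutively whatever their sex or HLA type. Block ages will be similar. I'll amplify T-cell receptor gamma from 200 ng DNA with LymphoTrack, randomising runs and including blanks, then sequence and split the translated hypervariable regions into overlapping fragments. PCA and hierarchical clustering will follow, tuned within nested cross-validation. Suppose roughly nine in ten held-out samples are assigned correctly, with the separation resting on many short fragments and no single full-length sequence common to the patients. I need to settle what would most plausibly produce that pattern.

Let's start as a T cell in untreated coeliac duodenum. For months we have lived amid gluten-driven inflammation, while intraepithelial populations have expanded and the resident gamma-delta cells have been partly replaced. Then come the forceps, a few minutes' wait and formalin. Our transcripts may change, but our rearranged gamma locus cannot, and there is no time to divide. The repertoire is fixed as it was in the patient.

During storage our DNA fragments, so only some of us amplify. Could that separate the groups? Damage would have to track diagnosis strongly, which is unlikely with similar block ages, and randomised runs and blanks make a processing explanation weaker still.

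Could we merely be reporting HLA type? Patients will nearly all carry DQ2 or DQ8, but so will a sizeable minority of unselected controls. Gamma chains are also not selected on DQ, so any indirect effect should be far too small to give nine correct assignments in ten.

The likeliest explanation is therefore a real, disease-associated change in the mucosal T-cell population. Different clones expand in each patient, while shared V and J usage and similar junctions yield common short fragments without any universal full-length sequence. Gamma-delta expansion and replacement probably contribute substantially, alongside alpha-beta cells, which also carry gamma rearrangements. With tuning kept inside nested cross-validation, we can read this as a distributed repertoire signature of active coeliac disease, although the fragments need not be gluten-recognition motifs.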